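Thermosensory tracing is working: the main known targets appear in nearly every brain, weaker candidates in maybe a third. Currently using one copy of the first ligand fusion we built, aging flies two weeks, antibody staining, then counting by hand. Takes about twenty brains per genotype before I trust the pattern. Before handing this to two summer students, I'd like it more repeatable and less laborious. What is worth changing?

I'd put the effort into the ligand first, since a single copy of your first design may well be limiting. More signal could shorten the aging and make weak partners more consistent.

1. Compare your current line with two copies or a higher-expression version, plus a different synaptic targeting fusion if one is available. For synNotch, try synaptobrevin or syndecan, since others, including neurexin, can label non-partners despite convincing synaptic staining. This varies between labs, so check each fusion and dose, including your current one, against known non-partners such as uniglomerular projection neurons of neighboring glomeruli. Try eight to ten brains each at one and two weeks, with no-ligand controls. Choose the condition that best labels known targets while leaving non-partners at background, since excess ligand can label mere neighbors.

2. Fix the temperature, sex and collection window. Test 18°C against 25°C once, because tracer sensitivity can depend on temperature, and rearing temperature may also affect this circuit.

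3. Add a bright nuclear reporter and try imaging native fluorescence after a twenty-minute fix. If weak candidates remain visible, save antibodies for identifying cells by morphology.

4. Count nuclei with Cellpose or Fiji using fixed imaging settings, after validating against about ten hand-counted stacks.

5. Build a stable tracer stock so that each experiment takes one cross.

If time is short, do the non-partner check, standardization and automated counting, and leave new constructs for later. Freeze the protocol before the students arrive, have both score the same blinded practice set, and start crosses about a month ahead. Keep reporting weak candidates as the fraction of brains labeled, since some may really vary between flies.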